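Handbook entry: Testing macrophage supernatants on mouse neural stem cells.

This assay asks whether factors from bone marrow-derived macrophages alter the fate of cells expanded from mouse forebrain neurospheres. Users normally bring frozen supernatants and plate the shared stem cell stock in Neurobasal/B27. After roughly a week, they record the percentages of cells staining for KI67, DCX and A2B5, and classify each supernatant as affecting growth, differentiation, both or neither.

1. Compare recipient media before classifying anything. Test one supernatant in KnockOut DMEM/F-12 and in Neurobasal, each with 2% B27. With human cells and monocyte supernatants, Neurobasal can conceal differentiation despite reduced KI67, so a growth effect does not validate the assay.
2. Start from a vial below passage 10. Long expansion can abolish the glial response, and healthy spheres or SOX2 staining do not guarantee responsiveness.
3. Add a proven differentiation stimulus to each base. The guidance above comes from exploratory work on one human line and needs confirming in mouse cells. Favour a base with a clear response and tight replicates.
4. Dose serum-free supernatant at 5%, 12.5% and 25% for eight days, alongside equally incubated cell-free medium. The carrier medium alone can alter differentiation.
5. Fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) per marker. Interactions reveal effects that depend on the base.
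6. Assign "growth only" when early-passage cells show flat markers across media with working positive controls. Otherwise, record differentiation as unresolved and note the medium and passage.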